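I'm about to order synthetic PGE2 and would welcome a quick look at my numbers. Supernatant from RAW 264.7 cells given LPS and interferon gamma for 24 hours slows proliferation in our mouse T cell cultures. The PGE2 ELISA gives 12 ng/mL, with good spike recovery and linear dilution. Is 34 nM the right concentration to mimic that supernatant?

Your conversion is right, but the ELISA may read high despite those checks, probably by detecting related cyclooxygenase products. Use it for relative changes, and send snap-frozen supernatant for liquid chromatography with tandem mass spectrometry. Request a known PGE2-d4 spike before extraction, confirmed separation from PGD2, and quantification from the PGE2/PGE2-d4 area ratio against standards. Multiply the resulting ng/mL by 2.84 for your nanomolar dose. Some labs see this gap and others don't, so run matching aliquots both ways. Meanwhile, consider 34 nM a probable upper estimate and titrate downward.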